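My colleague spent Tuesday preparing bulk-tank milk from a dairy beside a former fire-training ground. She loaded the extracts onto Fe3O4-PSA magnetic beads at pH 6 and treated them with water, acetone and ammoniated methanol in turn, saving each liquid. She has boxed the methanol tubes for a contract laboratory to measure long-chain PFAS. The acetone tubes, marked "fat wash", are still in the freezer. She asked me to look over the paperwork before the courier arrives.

The wrong tubes are in the box. She should send the acetone, in polypropylene with no PTFE cap liners or other fluoropolymer packaging.

Her sequence would suit a weak anion-exchange cartridge, where PFAS stay bound until ammonia releases them. On these beads, acetone needs no base and only half a minute to strip off most of the long-chain compounds. Her methanol probably contains just the leftovers, and a negative report on it would not clear the dairy.

That split is an inference, because the supporting work comes from a single laboratory and does not cover water washes or a later ammonia step. She should keep all the other tubes and confirm it with blanks and spiked and unspiked control milk. Every fraction should be measured, with labelled standards added only after elution so that they cannot mask losses. Each fraction's percentage recovery is 100 × (found − unspiked) / added, adjusted for the aliquot used.

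For the next batch, I recommend dealing with the fat before the beads go in:

1. Spike 2 g of milk with labelled standards and extract it with 2 mL of water, 2 mL of acetonitrile with 0.1% formic acid, and 1 g of sodium chloride.
2. Spin it down, freeze the supernatant for one hour at −20 °C, and filter away the fat and protein.
3. Make 1 mL up to 20 mL with water and set the pH to 6, well below the point near 8 where the beads lose their charge.
4. Vortex for ten minutes with 20 mg of beads, then separate them magnetically.
5. Elute by sonicating for 30 seconds in 2 mL of acetone.
6. Take the bead-free liquid nearly to dryness under nitrogen and dissolve the residue in 200 µL of methanol.

Before routine use, she should look for corrected recoveries of 70–120% and a relative standard deviation under 20%.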